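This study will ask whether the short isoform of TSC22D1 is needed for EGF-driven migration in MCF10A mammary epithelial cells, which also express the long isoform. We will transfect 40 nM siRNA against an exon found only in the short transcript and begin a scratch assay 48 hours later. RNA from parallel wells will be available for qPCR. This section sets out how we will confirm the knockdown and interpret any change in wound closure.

Measurements. In these cells, an siRNA matching one TSC22D1 isoform can raise or lower the others, usually by less than the target changes. Assaying the short transcript alone could therefore misstate the isoform ratio and credit slower closure to the wrong transcript. We will assay every expressed isoform and a shared region after each of four separate siRNAs, alongside mock and non-targeting controls. We will use three independent transfections with three technical replicates each, at 40 nM and 48 hours.

Functional comparison. Migration will be compared across short-isoform knockdown, long-isoform knockdown, a whole-gene pool and the non-targeting control at equal doses. This comparison cannot separate target loss from sibling shifts.

Follow-up. If siblings move alike with all siRNAs, we will suspect a response to target loss and attempt rescue before assigning function. If they move differently, we will suspect off-target effects and first try a lower dose.

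Decision rules. Siblings within control variation will justify calling the knockdown isoform-selective at the mRNA level under these conditions. Siblings falling as far as the target will mean whole-gene knockdown. For a rise or smaller fall, we will report a skewed ratio and retain the sibling change as a possible explanation for altered migration.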